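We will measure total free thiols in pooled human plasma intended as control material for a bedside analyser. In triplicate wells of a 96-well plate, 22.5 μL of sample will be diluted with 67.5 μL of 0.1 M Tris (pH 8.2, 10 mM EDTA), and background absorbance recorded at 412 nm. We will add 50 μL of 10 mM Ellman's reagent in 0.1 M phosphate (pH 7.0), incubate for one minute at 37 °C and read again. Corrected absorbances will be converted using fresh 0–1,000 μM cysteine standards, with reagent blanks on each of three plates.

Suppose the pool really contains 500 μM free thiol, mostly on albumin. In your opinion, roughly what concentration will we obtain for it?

Ellman's reagent exchanges with a thiolate to release one yellow thionitrobenzoate ion per thiol. The coloured product is the same for cysteine and albumin, so cysteine standards calibrate plasma correctly provided both reactions approach completion.

Cysteine reacts within seconds, whereas albumin's Cys34 sits in a crevice and reacts more slowly, which raises the question of whether one minute is enough. Here the 140 μL mixture contains about 3.6 mM reagent and 80 μM thiol, a roughly 45-fold excess, and the mixed buffers give a pH of around 7.5. Taking a rough rate constant of a few tens per molar per second for albumin at 37 °C, the half-time is about 5–10 seconds. One minute therefore allows around six half-times or more, leaving at most a few per cent unreacted. Slow reaction would matter with a few hundred micromolar reagent at room temperature, but this protocol is much more concentrated and warmer.

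The expected signal is roughly 0.45 absorbance units over a 0.4 cm path, comfortably measurable and in the middle of the standard curve. The first reading corrects for plasma colour, the blanks correct for reagent absorbance, and EDTA limits metal-catalysed oxidation. Standards and samples undergo the same dilution, so no further factor is needed.

I would expect a result close to **500 μM**, within roughly 5–10% for ordinary assay error.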